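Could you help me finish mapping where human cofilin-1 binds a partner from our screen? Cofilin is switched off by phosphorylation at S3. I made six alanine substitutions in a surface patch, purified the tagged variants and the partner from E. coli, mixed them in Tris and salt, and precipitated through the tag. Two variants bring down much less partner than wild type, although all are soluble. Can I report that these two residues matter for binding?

Yes, provided the usual controls hold. In cells, an alanine substitution can increase phosphorylation at a distant inhibitory site and so reduce binding without touching the interface. That possibility calls for testing each mutant with the site both intact and unphosphorylatable. Your proteins, however, come from E. coli, which lacks the kinases that modify cofilin S3, and they meet in a buffer with no kinase or ATP. Your substitutions cannot be acting that way, so S3A doubles and a phospho-S3 blot are unnecessary. Compare the variants directly with wild type.

1. Measure the concentration of each preparation and check on a gel that it is intact and similarly pure. An overestimated stock can look like a weak binder.

2. Titrate the partner against wild type and choose a concentration below saturation, where a change in affinity will alter the signal.

3. Run wild type and all six variants together with identical incubations and washes. Include beads with partner alone to measure background, and repeat with independent preparations.

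4. Quantify bands within the detector's linear range. Subtract background, divide partner by precipitated cofilin, and divide that ratio by the wild-type ratio from the same run.

5. Check the folding of the two weak variants. This is your most important remaining control, because a soluble protein can still be misfolded. Compare their circular dichroism spectra or melting curves with wild type, and use size-exclusion chromatography to look for aggregation.

6. Test a second partner, such as actin. Retained binding supports a selective defect, although loss of both could also mean that the surfaces overlap.

If the two variants are folded and reproducibly bind less, report those residues as important for the interaction. The result is consistent with their lying at the interface, while proof of direct contact would need structural evidence.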